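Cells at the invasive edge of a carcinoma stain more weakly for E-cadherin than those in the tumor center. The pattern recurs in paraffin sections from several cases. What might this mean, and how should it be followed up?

The likeliest meaning is reduced cell adhesion at the invasive front, often reflecting partial epithelial-mesenchymal transition, although staining alone cannot show that it drives invasion.

First exclude uneven fixation, which can also recur across cases. Normal epithelium near the front should retain crisp membrane staining. If the weakness follows the specimen's cut edge instead of the tumor boundary, repeat on better-fixed blocks.

Next, co-stain for E-cadherin and pan-cytokeratin so that stromal cells aren't scored as negative tumor cells. On adjacent sections, look for nuclear beta-catenin, ZEB1 or vimentin in tumor cells. Absent vimentin doesn't exclude a partial transition.

Score membrane staining at the front and center using predefined regions, analyze as pairs per patient, and relate the difference to tumor budding and nodal status. Testing causation would require manipulating E-cadherin in an organoid invasion assay.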